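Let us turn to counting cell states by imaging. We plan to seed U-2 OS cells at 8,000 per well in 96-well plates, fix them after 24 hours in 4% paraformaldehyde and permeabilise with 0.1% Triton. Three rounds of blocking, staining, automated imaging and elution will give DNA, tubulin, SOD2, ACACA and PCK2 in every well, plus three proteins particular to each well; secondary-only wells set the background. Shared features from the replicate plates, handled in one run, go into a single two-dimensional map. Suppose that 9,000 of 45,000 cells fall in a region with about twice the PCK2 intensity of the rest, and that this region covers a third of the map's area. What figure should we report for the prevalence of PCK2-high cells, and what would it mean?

Prevalence is a count of cells, and 9,000 divided by 45,000 is 20%. The area occupied on a two-dimensional map depends on how the embedding stretches and packs points, so the one-third figure does not measure abundance.

The PCK2 signal can then be followed from cell to number. Fixation retains the mitochondrial protein, Triton gives antibodies access, and staining and imaging convert it to intensity. Differences between plates at these steps could create a separate region, but they would have to approach twofold. With one protocol, one run and the same shared markers, smaller shifts are much more likely. Colouring the existing map by plate and well would expose the exception, since a technical region would draw its cells from particular plates or wells.

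At elution, some antibody could stay behind and be counted in a later round. This matters only if PCK2 follows another stain detected in the same channel, and the residue would need to rival the entire ordinary PCK2 signal. Working elution should leave far less. Secondary-only wells do not test this, although carryover from the well-specific antibodies would again track well identity.

Finally, pixels become a value per cell. Summed intensity can double simply because a cell is larger or late in its cycle, whereas mean intensity largely removes that size effect. The measure used should be stated, and the DNA channel can show whether the group is associated with cell-cycle stage. This affects interpretation without altering the count.

The figure to report is 20%. It means that one in five analysed U-2 OS cells, fixed 24 hours after seeding, belongs to a region averaging about twice the PCK2 staining of the rest. It is a snapshot of prevalence under these conditions, and does not by itself establish a stable subtype or doubled enzyme activity.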